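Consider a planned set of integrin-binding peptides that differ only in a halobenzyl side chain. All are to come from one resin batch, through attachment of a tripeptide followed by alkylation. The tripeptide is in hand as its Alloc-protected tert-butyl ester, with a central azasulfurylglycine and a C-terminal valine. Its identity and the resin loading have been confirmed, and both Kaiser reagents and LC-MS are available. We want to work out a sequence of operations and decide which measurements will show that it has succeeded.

The decisive step is to put Fmoc on the sulfonyl-bound hydrazide nitrogen before activating the acid. This follows from the three fates open to an unprotected fragment.

It can couple whole, giving a product of mass M. It can split and attach only its Alloc-bearing residue, giving M − 94 − R, where R is the C-terminal residue mass. For valine, that is M − 193, and it may be the dominant product. Or it can cyclize, even without added base, to a sulfahydantoin that should appear in the filtrate 18 Da below the acid. The first two fates both consume amine, so the Kaiser test cannot distinguish them, whereas LC-MS can.

Fragments substituted on that nitrogen couple well, which suggests that losing its proton starts the trouble. This inference is unproven and rests on a single peptide family, so check your own cleaved samples. We therefore need a removable substituent, plus an N-terminal group that outlasts it. Fmoc and Alloc meet those needs and fix the order.

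1. Protection comes first. Treat the ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane, for 1 hour at 0 °C and 18 at room temperature, then purify.
2. Expose the acid with 1:1 TFA/dichloromethane over 1.5 hours.
3. Activation is now acceptable, so combine acid, diisopropylcarbodiimide and HOBt (1.25 equivalents each) with the resin in DMF for 18 hours. Check the mass.
4. Acetic anhydride capping must precede unmasking, lest the nitrogen be acetylated. Afterward, apply 20% piperidine/DMF twice for 30 minutes.
5. Alkylate the freed nitrogen with halobenzyl bromide and 40% aqueous tetraethylammonium hydroxide (3 equivalents each) in DMF for 18 hours. Because double alkylation competes, consult LC-MS before repeating.
6. Alloc leaves last, through two 2-hour treatments with Pd(PPh3)4 (0.2 equivalents) and dimethylbarbituric acid (7) in 3:2 dichloromethane/DMF. A 0.5% sodium diethyldithiocarbamate wash prepares the chain for extension.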